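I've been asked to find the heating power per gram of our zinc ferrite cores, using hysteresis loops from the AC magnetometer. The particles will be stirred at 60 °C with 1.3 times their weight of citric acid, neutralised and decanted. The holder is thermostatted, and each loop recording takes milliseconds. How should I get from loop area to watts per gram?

Sample warming is the obvious concern, but millisecond recordings in a thermostatted holder leave little chance of it.

"Per gram" is harder, because any bulk assay would lump my target with whatever else responds, and so overcount it. I remember that a stain for unpolymerized actin also binds mitochondria. That inflates the centre of a neuron's growing tip, and probably depresses the edge-to-centre ratio.

My divisor could swell too. Warm citric acid can turn half of an iron oxide's iron into complexes and specks that assay normally but dissipate almost nothing. If zinc ferrite follows suit, I'd underrate the cores.

I'll therefore take a static curve to 5 T on a frozen aliquot of the finished fluid. After removing the diamagnetic background, I'll extrapolate the high-field line to zero field and divide by the specific magnetization of bare cores of matching composition and final size. That magnetic mass, scaled for volume, will be my divisor. Comparing it with total iron should show whether my suspicion holds.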